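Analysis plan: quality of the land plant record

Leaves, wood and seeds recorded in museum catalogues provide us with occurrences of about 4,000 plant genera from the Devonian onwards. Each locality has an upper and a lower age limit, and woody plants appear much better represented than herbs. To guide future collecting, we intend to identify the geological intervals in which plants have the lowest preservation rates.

Rates will be estimated by Gibbs sampling in PyRate, deliberately excluding Gamma variation among lineages (-mG). On large datasets, including it can produce steady chains whose preservation rates nevertheless conflict. How often this happens is not established, and a single run cannot exclude it. We will inspect ten age-randomised replicates side by side for every interval before ranking any. The simpler model should closely reproduce Metropolis-Hastings estimates, and we will test that on a reduced dataset. A match will validate the computation, although differences between woody plants and herbs may still matter.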